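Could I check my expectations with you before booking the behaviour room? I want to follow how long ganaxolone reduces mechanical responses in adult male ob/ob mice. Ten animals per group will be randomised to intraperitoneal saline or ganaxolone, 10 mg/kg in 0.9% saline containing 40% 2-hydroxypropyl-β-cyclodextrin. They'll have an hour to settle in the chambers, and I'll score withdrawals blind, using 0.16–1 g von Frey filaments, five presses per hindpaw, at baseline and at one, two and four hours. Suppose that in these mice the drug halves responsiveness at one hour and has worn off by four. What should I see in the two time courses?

Let's follow what each mouse receives, starting with the syringe. One group gets saline, while the other gets both ganaxolone and cyclodextrin. Assuming 5 to 10 mL/kg, we are giving 2 to 4 g/kg of cyclodextrin in a hypertonic solution, which could briefly irritate the peritoneum and bind some cholesterol or endogenous steroids. To distort our curves, though, it would have to shift paw withdrawal by a good fraction of the drug's 50% effect. It is generally well tolerated as a single dose, enters the brain poorly and is cleared quickly by the kidneys, so that is unlikely. It also releases ganaxolone on dilution and exchange with proteins and lipids.

Next we have ganaxolone itself, which can sedate as well as reduce nociception. Marked motor impairment is more of a concern above this dose, and mild sedation would affect how we explain fewer withdrawals without changing the time course you have supposed.

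Then come the chamber, floor and filaments. Hours of confinement and repeated touching can make mice drowsy or slightly sensitised. However, the settling hour absorbs most of the early change in activity, these forces don't injure the paw, and the sessions are at least an hour apart. If we test awake, resting animals, any remaining drift should be small and shared by both groups.

We should therefore see similar baselines, followed by a roughly flat saline curve and a ganaxolone curve that falls to about half at one hour, probably recovers partly at two, and rejoins the controls at four. For example, a filament giving six withdrawals in ten presses would give roughly three, then four or five, then six. The dip will be clearest with filaments that evoke a solid baseline response. You can book the room on that expectation. Giving the controls the cyclodextrin vehicle would make attribution to ganaxolone cleaner, but we would expect essentially the same curves.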